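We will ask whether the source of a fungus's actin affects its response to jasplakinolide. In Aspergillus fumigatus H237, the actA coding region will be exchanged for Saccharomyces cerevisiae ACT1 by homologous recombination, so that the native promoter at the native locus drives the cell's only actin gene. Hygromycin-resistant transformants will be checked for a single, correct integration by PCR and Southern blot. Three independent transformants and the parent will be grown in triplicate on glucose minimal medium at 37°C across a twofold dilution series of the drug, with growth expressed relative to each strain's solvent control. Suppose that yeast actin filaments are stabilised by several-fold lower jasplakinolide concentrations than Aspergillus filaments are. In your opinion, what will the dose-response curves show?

Jasplakinolide acts by binding and stabilising actin filaments, which blocks the turnover needed for hyphal tip growth. Because each transformant has only yeast actin, no less sensitive native protein remains to mask its response. Drug uptake and efflux should be much the same as in the parent.

Could the swap alter the amount of actin enough to explain or hide a difference? The gene remains a single copy under the same promoter at the same locus, and it encodes a highly conserved protein, so any change from codon usage or introns is likely to be modest. It would take a large change to rival a several-fold difference in filament sensitivity, and nothing here suggests one. Normalising to each strain's solvent control also accounts for modest differences in baseline growth.

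I therefore expect all three transformants to give similar curves shifted to the left of the parent's. Their growth should be halved at a several-fold lower jasplakinolide concentration, roughly two steps in the dilution series, although the shift need not match the biochemical difference exactly.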